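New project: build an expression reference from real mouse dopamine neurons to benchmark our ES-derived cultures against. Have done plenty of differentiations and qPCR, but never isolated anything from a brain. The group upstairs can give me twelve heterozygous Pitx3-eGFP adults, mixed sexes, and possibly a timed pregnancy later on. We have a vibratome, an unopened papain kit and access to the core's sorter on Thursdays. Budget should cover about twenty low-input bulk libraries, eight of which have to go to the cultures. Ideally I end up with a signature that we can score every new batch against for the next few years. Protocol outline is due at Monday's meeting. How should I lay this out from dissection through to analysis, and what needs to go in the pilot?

GFP alone won't give a pure dopamine reference. Pitx3 also labels Slc6a3-low neurons, roughly half non-dopaminergic, and this minority can dominate adult sorts, probably by surviving better.

Push for the timed pregnancy, because ES-derived neurons resemble fetal cells and an adult-only reference would largely score maturity.

1. Pilot two adults on separate Thursdays, with cortex as the GFP-negative control. Measure yield, viability and glial contamination. Bulk Th enrichment hides mixtures, so index-sort single cells for Th/Slc18a2/Slc6a3 qPCR. Compare proportions with GFP/TH/Slc6a3 counts in a third adult's sections, including the midline. Check embryos separately.
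2. Cut 300 micron slices in cold, oxygenated ACSF, dissect ventral midbrain, digest in papain (about 30 minutes, 34 to 37°C) and triturate gently.
3. Sort GFP-positive, DAPI-negative cells into lysis buffer using a 100 micron nozzle. Aim for 500 or more, and hand-pick if survival is poor. Gate on brightness only if it separated Slc6a3-high cells in the pilot. Otherwise, cross in a Dat-Cre-driven red reporter, budget for single-cell sequencing, or label the reference "Pitx3-expressing neurons".
4. Prepare four adult (both sexes), four E14.5, four GFP-negative and eight culture libraries together.
5. Derive separate identity and maturity signatures with DESeq2, score with singscore, and distil a qPCR panel for future batches, banking reference RNA as a calibrator.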